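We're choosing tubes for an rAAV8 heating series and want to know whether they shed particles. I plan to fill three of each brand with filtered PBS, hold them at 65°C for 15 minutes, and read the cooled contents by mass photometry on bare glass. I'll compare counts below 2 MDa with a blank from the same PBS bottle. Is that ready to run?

Comparing surface events with a blank assumes that the sample creates no extra background of its own. That can fail when large particles keep touching the surface and leaving. Intact rAAV8 gives broad low-mass counts, probably through such contacts, and buffer cannot reproduce them. Heating makes the capsids stick and suppresses those counts, which confuses comparisons across temperatures.

All of that requires capsids in the drop, however, and your tubes will contain only PBS. Your blank is the same liquid without its stay in a hot tube, so a reproducible excess points to something acquired during that treatment, which is just what you want to detect.

Go ahead as written. Use equal recording times, compare each brand with the blank, and choose the one that adds the fewest counts.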